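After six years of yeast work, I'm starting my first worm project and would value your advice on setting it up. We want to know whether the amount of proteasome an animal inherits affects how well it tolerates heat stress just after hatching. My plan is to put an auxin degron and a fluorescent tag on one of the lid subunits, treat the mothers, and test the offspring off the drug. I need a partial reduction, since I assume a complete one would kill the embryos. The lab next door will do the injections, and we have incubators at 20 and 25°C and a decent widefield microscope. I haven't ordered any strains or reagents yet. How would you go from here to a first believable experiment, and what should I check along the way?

I'd tag an essential lid subunit endogenously with AID*::GFP, trying two (say rpn-6.1 and rpn-9), since tags can impair function. Order N2, OP50 and a sun-1p::TIR1 strain from the CGC, and inject into the latter. This driver acts in both germline and early embryo, whereas gld-1p may leave hatchling levels unchanged, depending on the target. Sequence, confirm homozygosity, and check brood size and heat tolerance without auxin.

At 20°C, give young adults 0 to 1 mM auxin overnight, in threefold steps from 1 µM. Wash their eggs and hatch them off the drug. Aim for 20 to 40% less hatchling GFP with normal hatching, shortening exposure if meiosis suffers. If hatchlings don't dim at 1 mM, try another driver.

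Heat age-matched L1s soon after hatching, before levels recover, in a 35°C water bath, piloting durations to get 50% control survival a day later. Score blind, about 100 per group on three days. Include solvent controls and auxin-treated worms lacking TIR1, because auxin itself can alter stress resistance.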